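When does a second result add almost nothing? Geneticists locate a protein on DNA by crosslinking it and retrieving it with antibodies. They can miss occupied sites near gene starts, possibly because other machinery obstructs capture, and a second study on that principle tends to miss them again. Agreement is cheap when both methods have the same blind spot.

Worked case

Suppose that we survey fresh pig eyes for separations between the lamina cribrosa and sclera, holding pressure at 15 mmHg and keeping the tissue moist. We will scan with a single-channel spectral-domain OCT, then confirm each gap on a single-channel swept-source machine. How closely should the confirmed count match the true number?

The two machines stand where the two binding studies stood. Their light sources differ, but each detects only the polarization matching its reference beam. In human eyes, birefringent sclera can thereby create a dark band that resembles disinsertion on multiple B-scans and en face. Pig sclera is also rich in collagen, so suspect that some confirmed gaps will be false. The band may change between devices, but stability proves nothing, and the size of any overcount is unknown.

The test is whether a gap survives polarization-independent imaging. Record two orthogonal channels with balanced reference powers. First find the gap in |E1 + E2|², which avoids mistaking a wrong slice for a vanished gap. Then examine that slice in |E1|² + |E2|². An artifact should fill in, while an unshadowed separation should remain. Report untested gaps as suspected, with birefringence artifact not excluded.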